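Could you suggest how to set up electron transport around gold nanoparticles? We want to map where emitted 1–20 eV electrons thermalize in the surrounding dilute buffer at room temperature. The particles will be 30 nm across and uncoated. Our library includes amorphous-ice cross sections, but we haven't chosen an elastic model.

Notice that your library describes a solid, while your electrons will cross a liquid. Parameters inferred in one setting can bring a hidden bias into another.

In pure water, ice elastic values can scatter too weakly and exaggerate distances, for reasons still unknown, and no single multiplier fixes every energy. I suspect they would also make the shell of electrons around your particles too thick, although reports are mixed even without gold or buffer.

Use elastic mean free paths derived from liquid microjets, and sample deflections from their matching angular distributions. Lacking those distributions, use the liquid momentum-transfer cross section isotropically. Before adding the particle, test plain water against both photoinjection distances below 2.5 eV and the 7–8 nm root-mean-square radiolysis separation at 8–14 eV.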